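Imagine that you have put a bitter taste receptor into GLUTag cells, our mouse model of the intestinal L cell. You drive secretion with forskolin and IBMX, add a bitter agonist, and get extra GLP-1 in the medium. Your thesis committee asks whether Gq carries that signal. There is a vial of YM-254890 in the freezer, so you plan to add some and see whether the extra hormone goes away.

Let's do some imaginary arithmetic. Call stimulated release 100, and let the agonist lift it to 150. Now take a third off everything. Your agonist wells read 100, and you announce complete blockade, although the fifty percent boost is still there.

That can happen here because YM suppresses the forskolin/IBMX response itself. Could you use less? Unfortunately, it still happens at 100 nanomolar.

So change how you drive the cells. Use 300 nanomolar PMA, a phorbol ester that turns on protein kinase C downstream of Gq. YM does not detectably reduce that secretion.

Choose your YM dose by titrating against the agonist's calcium signal. Then give receptor-bearing and control cells buffer, PMA, or PMA with agonist, each with and without YM. Make sure PMA alone is spared and your boost still shows. Within each pretreatment, divide agonist wells by PMA-only wells, subtract one, and multiply by a hundred. If YM consistently reduces that percentage, you have evidence for Gq.

We know this for just one line and inhibitor, so elsewhere, test your stimulus against your inhibitor first.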